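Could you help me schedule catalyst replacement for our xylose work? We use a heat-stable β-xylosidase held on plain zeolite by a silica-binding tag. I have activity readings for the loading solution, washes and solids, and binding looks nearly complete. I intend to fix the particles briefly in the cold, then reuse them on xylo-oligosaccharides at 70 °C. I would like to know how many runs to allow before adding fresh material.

Secure the enzyme before measuring its lifetime. Crosslink in 10% glutaraldehyde, pH 6, for 1.5 hours at 4 °C, then wash. A cautious 0.5% builds too few links between proteins and can leave around half the activity detachable, so leakage could masquerade as aging.

This dose has limited backing across enzymes. Confirm that 1 M betaine releases activity from untreated particles but none from yours, since ordinary rinsing cannot distinguish them. Then cycle both on your substrate, and schedule replacement just before conversion falls below your requirement.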